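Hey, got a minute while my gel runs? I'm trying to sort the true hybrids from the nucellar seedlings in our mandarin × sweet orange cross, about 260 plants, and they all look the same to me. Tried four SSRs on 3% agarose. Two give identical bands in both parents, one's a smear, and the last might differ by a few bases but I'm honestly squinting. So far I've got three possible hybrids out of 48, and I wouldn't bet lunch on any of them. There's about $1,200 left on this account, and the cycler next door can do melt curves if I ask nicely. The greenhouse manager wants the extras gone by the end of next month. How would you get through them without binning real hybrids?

I'd switch to SNP melt genotyping, provided that cycler does high-resolution melting.

1. Choose about eight published, unlinked SNPs with amplicons under 120 bp, and test both parents. Favor opposite homozygotes, which reveal every hybrid.
2. Where only the orange is heterozygous, each marker catches half the hybrids, so you need five for about 97%.
3. Run all 260, including your first 48, using cheap leaf preps, 10 µL reactions and parental controls. Retest only maternal-looking plants with each successive marker. Budget roughly $700.
4. Keep anything with an orange-specific allele, repeat failures, and bin only plants matching mom throughout.

Without HRM, price capillary sizing of a few multiplexed SSRs, parents first. And check your mandarin before ordering: if it's monoembryonic, like Clementine, essentially none will be nucellar.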